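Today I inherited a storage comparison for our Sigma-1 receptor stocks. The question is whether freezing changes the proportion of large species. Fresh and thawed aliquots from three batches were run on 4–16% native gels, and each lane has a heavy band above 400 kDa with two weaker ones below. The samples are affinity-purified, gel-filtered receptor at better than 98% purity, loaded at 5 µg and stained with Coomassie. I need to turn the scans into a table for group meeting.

Does the heavy band belong in my calculation? I would doubt it on an immunoblot overloaded with RIPA lysate. In that setting an antibody can pick up high-running material even from cells lacking the receptor, and I would want a knockout lane before counting it.

These gels show purified protein stained with a dye. There is no antibody to cross-react, and the trace impurities are far too scarce to explain the strongest band. Purified receptor can form large assemblies, so I'll count it as usual.

After checking that the scans aren't saturated, I'll take a profile down each lane, subtract the baseline and integrate the three peaks using consistent boundaries. The large-species fraction is the top area divided by all three areas together. My table will give the fresh value, the thawed value and their difference for each batch.

I'll also note any material stuck in the wells or loss of total stain, since freezing can aggregate protein. Band position alone can't distinguish an ordered assembly from an aggregate, so I'll head the column "large species."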